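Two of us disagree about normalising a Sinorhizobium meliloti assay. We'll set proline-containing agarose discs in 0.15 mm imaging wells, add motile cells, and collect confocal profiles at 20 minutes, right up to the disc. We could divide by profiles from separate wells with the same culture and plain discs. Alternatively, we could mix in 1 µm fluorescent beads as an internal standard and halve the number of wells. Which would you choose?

A standard corrects for geometry only if it can get to the same places as the thing being measured. Your options differ in mobility, and you are measuring against an obstacle that precedes the sample. Filling can leave a jacket of unstirred liquid around an obstacle, and the time needed to cross it is roughly its width squared, divided by twice the diffusion coefficient.

For an illustrative 50 µm, your beads would need most of an hour, while swimming bacteria should need seconds. The cell-to-bead ratio could thus rise steeply at the disc without any response to proline, and you would overestimate attraction.

Non-swimming E. coli can leave an almost empty band next to agarose plugs, probably through this effect. For beads in your wells that remains a suspicion, which one plain disc loaded with beads and cells can test. A loading gap should appear in the bead channel immediately, with bacteria entering it. If both are excluded, look for a skirt of gel or a misplaced boundary.

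Choose the separate wells, because cells that swim without responding are the proper baseline near the source. Use about four discs per condition, imaged on opposite sides at the same time after loading. Measure from the agarose boundary in bands no wider than 10 µm, divide each profile by its own distant plateau, and express the proline result relative to the plain discs.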